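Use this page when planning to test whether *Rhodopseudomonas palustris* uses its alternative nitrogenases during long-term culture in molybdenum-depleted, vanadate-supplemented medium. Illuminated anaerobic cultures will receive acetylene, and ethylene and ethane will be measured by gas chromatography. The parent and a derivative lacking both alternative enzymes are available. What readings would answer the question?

Headspace gases accumulate from every active nitrogenase in a culture, so they do not name their source. In *Azotobacter vinelandii* starved of Mo with vanadate, a mutant retaining only NifDK matches its parent in both ethylene and ethane. Whether *R. palustris* does this is not established, so test your derivative.

1. Confirm the deletions by PCR and examine nitrogenase proteins by immunoblot, to learn which enzymes could contribute.
2. Passage both strains in depleted medium and check cellular Mo by ICP-MS, because omitting molybdate does not remove stored metal.
3. Assay them side by side in 1 µM vanadate, with and without 1 µM Mo. A derivative that makes no ethane with Mo might still make it when starved.
4. Include cell-free vials to define background, and use a dilute standard to show that ethane below 1% of the ethylene would be visible.
5. Use the depleted derivative as a negative control only if it is at background while the parent is active. If it is active, do not subtract it, and require other evidence before crediting ethane to Vnf or Anf.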